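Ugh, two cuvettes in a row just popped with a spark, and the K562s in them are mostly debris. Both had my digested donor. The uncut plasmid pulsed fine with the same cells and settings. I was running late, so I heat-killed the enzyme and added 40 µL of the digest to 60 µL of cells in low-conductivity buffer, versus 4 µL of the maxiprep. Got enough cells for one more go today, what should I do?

Clean up the digest before you pulse again. Salt is almost certainly causing the arcs: restriction buffer made up 40% of your mixture, and heat inactivation removes none of it. Put the remaining cells back in warm medium while you sort out the DNA.

The quickest route is a PCR cleanup column, which takes about ten minutes. Many hold only 5 to 10 µg, so split the digest if necessary. Wash twice, spin dry and elute in the smallest recommended volume of warm water. Measure the recovery, and aim to add 5 to 10 µL per 100 µL reaction. If you have no digest left, 30 to 60 minutes with fresh enzyme should do.

For a donor above about 10 kb, or if you need it more concentrated, precipitate instead. Add 0.1 volume of 3 M sodium acetate and 2.5 volumes of ethanol, chill for 15 minutes and spin at full speed for 15 minutes. Wash twice with 70% ethanol, since that is what removes the salt, then dry briefly and dissolve in 5 to 10 µL of water. Accept less DNA if recovery is low.

Before risking the cells, pulse a spare cuvette of buffer with the same proportion of cleaned DNA, if you can afford some. It should not spark, and the time constant, if your machine reports one, should be close to that of buffer alone. Then wash the cells, remove all the supernatant and resuspend to the volume that worked before. Use a new cuvette, tap out bubbles, dry the outside and keep your original settings. Get the cells into warm medium straight afterwards.

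If the test still arcs or you can't clean up today, use the uncut maxiprep if this is a nuclease-assisted knock-in, where circular donors work well. If it must be linear, wait, since K562s double in about a day. Either way, leave a few growing in a flask.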